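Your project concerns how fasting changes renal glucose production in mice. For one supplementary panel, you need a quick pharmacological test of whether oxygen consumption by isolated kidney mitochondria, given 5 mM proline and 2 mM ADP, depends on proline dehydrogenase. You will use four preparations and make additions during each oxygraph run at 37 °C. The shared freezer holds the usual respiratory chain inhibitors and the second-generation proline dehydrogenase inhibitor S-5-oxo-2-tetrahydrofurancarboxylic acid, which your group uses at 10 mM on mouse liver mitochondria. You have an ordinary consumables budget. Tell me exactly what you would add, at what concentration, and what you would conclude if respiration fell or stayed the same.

The oxygraph records total oxygen consumption, whereas we want the share that requires proline dehydrogenase. Proline yields glutamate, whose oxidation also consumes oxygen, but that flux still depends on the first enzyme. Endogenous fuels are easily handled by recording the ADP rate before adding proline.

The weaker link is whether our inhibitor only removes flux. S-5-oxo-2-tetrahydrofurancarboxylic acid is the lactone of L-2-hydroxyglutarate, and its ring can open in a neutralized stock or in the preparation. Kidney is rich in L-2-hydroxyglutarate dehydrogenase, which feeds the respiratory chain and produces another fuel, 2-oxoglutarate. At 10 mM, just 5% hydrolysis would supply 0.5 mM substrate. We could therefore block proline oxidation and see an unchanged trace, and success in liver doesn't exclude that. S-tetrahydro-2-furoic acid inhibits the same enzyme, is inexpensive and has no lactone to open.

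It competes with proline, so we should expect substantial but possibly incomplete inhibition at 10 mM. Neutralizing the stock removes acidification as an explanation. General respiratory damage could also lower the rate, but brisk respiration on glutamate and malate afterward would argue against that. Rotenone wouldn't establish specificity, because proline dehydrogenase feeds ubiquinone directly while downstream oxidation uses complex I.

Buy S-tetrahydro-2-furoic acid, since the freezer compound carries a plausible, unproven risk of fueling respiration. For each preparation, add 2 mM ADP, 5 mM proline, 10 mM neutralized inhibitor, 5 mM glutamate with 2 mM malate, then 1 µM antimycin A for background, awaiting each plateau. A fall toward the pre-proline rate, followed by brisk glutamate respiration, supports dependence fairly confidently. A fall without recovery is uninterpretable. No change leaves dependence unproven, without excluding it.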